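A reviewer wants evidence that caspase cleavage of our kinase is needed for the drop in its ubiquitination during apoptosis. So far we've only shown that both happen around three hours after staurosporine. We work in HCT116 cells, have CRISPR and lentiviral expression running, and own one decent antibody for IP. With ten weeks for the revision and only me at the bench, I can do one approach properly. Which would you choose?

I'd knock out the kinase in a CRISPR pool and rescue with lentiviral wild type or a caspase-resistant mutant. That tests cleavage of your kinase specifically, and is safer in ten weeks than isolating homozygous knock-ins.

1. In weeks 1 to 3, make the knockout pool and tagged, guide-resistant constructs, changing the P1 aspartate to alanine. Confirm resistance by transient expression, since nearby aspartates can substitute. If the site is unmapped, test a few candidates based on fragment sizes.
2. In weeks 4 and 5, transduce at an MOI near 0.3, select, and check for matched, near-endogenous expression. If the kinase is essential, transduce before knocking out.
3. In weeks 6 to 9, run three independent experiments at 0, 1.5, 3 and 5 hours of staurosporine, collecting floating cells too. Include wild type with 20 to 50 µM Z-VAD-FMK, and blot PARP to confirm comparable apoptosis between lines.

Boil lysates in 1% SDS with 10 mM N-ethylmaleimide, dilute tenfold, IP through the tag and blot for ubiquitin, normalizing to recovered kinase. Put a different lysine-free tag on each end if tolerated, because losing the ubiquitinated fragment from the IP would mimic deubiquitination.

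If the mutant keeps its ubiquitin while wild type loses it, you have the reviewer's evidence. If both lose it, cleavage isn't required and you should revise the claim.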